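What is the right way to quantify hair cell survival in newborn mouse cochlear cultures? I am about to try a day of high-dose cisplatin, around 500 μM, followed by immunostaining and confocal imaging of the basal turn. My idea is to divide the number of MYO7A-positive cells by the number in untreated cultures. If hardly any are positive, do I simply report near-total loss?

No, because that treatment leaves MYO7A barely detectable in neonatal mouse explants while nearly all the hair cells are still there. Their nuclei are normal, they lack cleaved caspase-3, and their staining comes back almost fully after a day without drug. Your ratio would report those cells as dead.

Add 0.25 μM phalloidin to the secondary antibody incubation, counterstain with Hoechst, and take stacks through the epithelium. Use the actin pattern to find each hair cell, then follow it down to its nucleus. If the nucleus is intact, count the cell, however dark its MYO7A channel is. Do this over 100 μm of basal turn in at least four organs per condition, untreated ones included.

If you also stain for cleaved caspase-3, read it in side views, since the supporting cells are strongly positive at this dose. Keep a parallel set for 24 h in drug-free medium to show the stain returning in cells that persist.

Report survival as the treated phalloidin-and-nucleus count divided by the same count in your untreated cultures.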